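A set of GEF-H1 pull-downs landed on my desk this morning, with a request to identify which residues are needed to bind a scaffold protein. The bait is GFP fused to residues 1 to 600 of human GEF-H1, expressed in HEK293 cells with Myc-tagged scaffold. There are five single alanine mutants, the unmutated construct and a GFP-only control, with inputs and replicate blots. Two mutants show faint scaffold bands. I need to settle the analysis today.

Could these mutants be losing the scaffold because they have been switched off? That can happen in cells when the bait carries an inhibitory site and a substitution elsewhere increases its phosphorylation. With full-length GEF-H1, I would blot for phospho-S886 and test every mutation with and without S886A before calling anything necessary.

This bait ends at residue 600, however. It has no S886 to phosphorylate, so there is no second background to build for that site. The existing panel is the right one, and I can analyse it in the normal way.

First, I will check the inputs for comparable scaffold expression and for soluble bait of the expected size. A degraded or scarce bait cannot tell me much about binding.

Second, I will make sure the unmutated fragment brings down clearly more scaffold than GFP alone, since every comparison rests on that difference.

Third, I will quantify unsaturated exposures, subtract background and divide each scaffold band by the precipitated bait in its lane. I will express that value relative to the unmutated fragment on the same blot, then see whether the two weak mutants are consistently weak across replicates.

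Fourth, I will ask for a folding check on those two, because an alanine can destabilise a domain without making it insoluble. Limited proteolysis would help, and retention of another partner that binds this fragment would show that the defect is selective. I will not use exchange activity as a stand-in for binding.

Finally, if the losses are reproducible and the proteins are folded, I will report that both residues are needed for efficient scaffold binding by this fragment and are plausible contacts. A pull-down from lysate cannot establish that the proteins touch directly, so I will word the conclusion accordingly. I can start the densitometry now, with no new primers to order.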